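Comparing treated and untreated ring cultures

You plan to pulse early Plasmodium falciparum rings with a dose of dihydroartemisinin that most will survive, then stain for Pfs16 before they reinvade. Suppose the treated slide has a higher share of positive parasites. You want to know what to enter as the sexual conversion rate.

Use gametocyte counts for that entry. In NF54-10.3-Tom early rings, this treatment raises same-cycle staining while Giemsa and reporter counts change little, so staining needs checking in other lines too.

After washout, measure each arm's parasitaemia on day 1, before schizonts rupture, and maintain 50 mM N-acetylglucosamine thereafter. Count gametocytes per red cell on day-4 Giemsa smears, remembering that converts killed by the drug will be missed. Enter 100 × day-4 gametocytaemia / day-1 parasitaemia, together with gametocytaemia itself. Log an increase found only by staining as higher marker positivity, with conversion unconfirmed.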